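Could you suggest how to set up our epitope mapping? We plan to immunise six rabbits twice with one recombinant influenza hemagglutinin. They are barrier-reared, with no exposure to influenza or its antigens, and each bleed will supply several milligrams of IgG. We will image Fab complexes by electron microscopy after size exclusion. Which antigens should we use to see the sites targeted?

Most people would worry about having enough antibody, but milligrams easily cover the 500 µg of digest needed per complex.

The complexes must also endure purification, and processing tends to remove whatever is lightly attached. Detergent in staining buffers, for example, can wash a membrane protein off older Toxoplasma cysts. In human vaccinees, recalled Fabs that prefer an older strain probably drop off the vaccine antigen similarly, so older antigens are added to find them.

That requires memory of a different, related antigen, and your rabbits have none. Both doses contain the same protein, so use it alone. Incubate 10 µg with each pre- or post-immunisation digest for 16–20 hours, purify, stain at about 20 µg/mL and compare the maps.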